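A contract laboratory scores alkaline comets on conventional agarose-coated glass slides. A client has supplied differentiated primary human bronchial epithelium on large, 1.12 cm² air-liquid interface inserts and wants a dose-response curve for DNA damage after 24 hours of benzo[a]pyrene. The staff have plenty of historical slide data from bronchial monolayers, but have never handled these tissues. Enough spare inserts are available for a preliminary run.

**1. Which culture condition most needs rethinking?**

The repair inhibitor concentration matters most. Hydroxyurea (HU) and cytarabine (AraC) keep excision repair gaps open, and without them benzo[a]pyrene may look inactive. Monolayers tolerate the conventional 1 mM HU and 10 µM AraC, whereas differentiated cultures show extra damage in vehicle controls, shrinking the detectable response. This happens in the living tissue, so it affects slides just as it does microwell chips. Staff should begin at 0.25 mM HU and 2.5 µM AraC.

**2. How should the preliminary run be performed?**

Prepare basal media with HU/AraC at 0/0, 0.125/1.25, 0.25/2.5, 0.5/5 and 1/10, in mM and µM respectively. Assign vehicle and benzo[a]pyrene inserts to each, keeping the inhibitors present for all 24 hours.

Rinse away mucus and dose the apical surface in buffered saline containing 0.5% DMSO. Aim for 0.57 µg/cm², about the lowest dose expected to register. Surface dose is concentration times volume divided by area, so these inserts need 85 µL of 7.5 µg/mL.

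After exposure, scrape the cells and digest them in 0.025% trypsin with 0.75 mg/mL collagenase for 10 minutes at 37°C. Add trypsin inhibitor, disperse, dilute and embed in agarose, minimizing time at room temperature. Lyse, unwind, electrophorese and stain as usual, then record each insert's median percent tail DNA. Select a noncytotoxic pair that distinguishes benzo[a]pyrene from vehicle without driving controls beyond 20–30%. These guide values come from limited microwell work in one laboratory, so the pilot must confirm them on slides.

**3. How is the final curve produced and checked?**

Test approximately 0.04–1.14 µg/cm² with and without the selected pair, giving each arm its own vehicle reference. Confirm metabolic competence through CYP1A1 induction. Measure barrier resistance and apical lactate dehydrogenase release, since the highest dose can be toxic with inhibitors. Ethyl methanesulfonate should be positive either way and therefore cannot prove the inhibitors worked. An inhibitor-dependent response points to excision repair, although it does not identify the adduct.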